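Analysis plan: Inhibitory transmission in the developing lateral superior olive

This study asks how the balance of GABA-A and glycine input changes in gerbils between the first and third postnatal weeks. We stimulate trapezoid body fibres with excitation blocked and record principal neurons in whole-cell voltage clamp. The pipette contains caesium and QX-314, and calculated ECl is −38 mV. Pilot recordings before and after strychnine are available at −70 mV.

Primary outcome. We will compare g_GABA/(g_GABA + g_gly) across ages, using both components' slope conductances at −60 mV in each neuron.

Rationale. Amplitudes at one potential confound conductance with driving force. Reversals for these receptors can differ by 10–15 mV and fall some 30 mV below calculated ECl, so one input could nearly vanish at the pilot voltage. Because findings vary among laboratories, we will tabulate both reversals at each age.

Acquisition. Steps will cover −105 to +15 mV in randomized 10 mV increments, with four repeats and 10 seconds between trials. The series will be repeated in strychnine and then with gabazine added.

Processing. We will subtract a cubic baseline fitted outside the response and average 4–20 ms after stimulation. Voltages will be corrected for junction potential and uncompensated series resistance. Spline fits will define GABA as the strychnine-resistant curve and glycine as its difference from control.

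Cross-check. Current ratios at +15 mV, far from both expected reversals, should approximate the conductance ratios, with inflation of up to about a quarter.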